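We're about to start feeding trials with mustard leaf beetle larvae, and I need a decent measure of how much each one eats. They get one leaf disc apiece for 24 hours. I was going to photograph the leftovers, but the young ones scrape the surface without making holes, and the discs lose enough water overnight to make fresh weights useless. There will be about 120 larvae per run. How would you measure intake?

I'd still use images, but light the discs from behind and measure the scraped area. Grazed patches transmit more light, so they show up as pale windows, and you can calibrate their area against dry mass.

1. Cut discs from leaves of similar age, avoiding large veins and spreading each leaf across treatments where possible. Start at about 10 mm and adjust so that larvae eat roughly 20 to 50%.
2. Keep them on 1 to 2% water agar or damp filter paper in closed wells, which should largely stop the shrinkage. Include about ten discs without larvae per plant treatment.
3. Weigh each larva beforehand so that you can use starting size as a covariate, and avoid those about to moult, since they stop feeding.
4. Image the discs before and after on a transparency scanner at 1200 dpi, or on a light pad with fixed camera settings and a scale. Brush off the frass first, as it hides the scrapes.
5. Batch process in Fiji, scoring intact tissue, scrapes and holes separately. Set the thresholds using your controls, and check about twenty discs by hand. If thresholding struggles, try ilastik.
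6. Convert holes to dry mass using the mass per area of control discs. Scrapes remove only part of the thickness, so get their conversion factor from pooled, heavily grazed discs and matched controls, dried at 60 °C to constant weight.

Pilot this with about twenty of your youngest larvae. If you're comparing plants that differ in leaf thickness, calibrate each separately, because equal areas won't mean equal meals.

For older larvae, you can instead subtract leftover dry mass from starting dry mass estimated from matched controls. That needs a microbalance, and with young larvae the variation between discs can exceed the amount eaten. Frass output is a useful fallback if the scrapes won't image, provided your treatments don't alter digestibility.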